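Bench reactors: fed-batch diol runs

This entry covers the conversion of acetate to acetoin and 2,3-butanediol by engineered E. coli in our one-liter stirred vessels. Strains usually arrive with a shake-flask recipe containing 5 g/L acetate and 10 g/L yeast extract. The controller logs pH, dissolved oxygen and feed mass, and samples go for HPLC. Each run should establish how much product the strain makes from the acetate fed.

1. Replace the extract recipe with buffered mineral medium containing trace metals, 5 g/L acetate and 0.88 g/L aspartate. Extract supports growth but can leave almost no conversion of acetate, which no correction restores.
2. Add thiamine (4.5), nicotinic acid (7.5), pantothenate (6.8), pyridoxine (1.75), riboflavin (0.53), biotin (0.075) and folate (0.05), all in mg/L. Omitting them can cost half the reactor yield.
3. Prefer a host lacking ldhA and adhE, which helps even under aeration.
4. Passage twice in production medium, transferring during exponential growth, to reduce variability. Start washed cells at OD600 0.5 and 30°C.
5. Hold pH near 7 and pulse acetate back to 4 g/L. Feed no further aspartate, because it is needed only initially.
6. Run a matching vessel without acetate, since aspartate also yields product. Subtract its summed diols from those of the fed vessel, then divide by total acetate consumed, working in grams. Expect a little under 0.1 g/g.

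Support for this recipe is limited to E. coli W derivatives, so titrate aspartate, including zero, for each new host.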